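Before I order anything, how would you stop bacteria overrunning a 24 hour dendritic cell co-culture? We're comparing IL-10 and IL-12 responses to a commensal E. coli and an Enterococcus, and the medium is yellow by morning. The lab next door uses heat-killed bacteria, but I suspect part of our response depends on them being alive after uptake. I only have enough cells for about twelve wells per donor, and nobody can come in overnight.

I'd give the cells a short pulse of live bacteria, then wash and leave them in antibiotic overnight. Start at an MOI of 5 to 10 for one hour in antibiotic-free medium. Wash twice, spinning at 300 g for five minutes to keep loosely attached cells, add 100 µg/ml gentamicin for an hour, then change to the lowest dose that prevents regrowth.

The catch is the Enterococcus, which is intrinsically less susceptible to gentamicin and sometimes highly resistant. Before using donor cells, test both strains overnight at your planned inoculum in culture medium, with 5, 10 and 20 µg/ml gentamicin alone or plus 20 µg/ml ampicillin, then plate. Ampicillin usually covers E. faecalis, whereas E. faecium may need vancomycin, if susceptible. Use the same regimen in every well, since antibiotics can change what bacteria release.

Your twelve wells fit six conditions in duplicate:

- Four wells get live E. coli or live Enterococcus.
- Four get the same organisms killed, with matched doses and washes.
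- Two get no stimulus.
- Two get 100 ng/ml LPS plus 20 ng/ml IFN-gamma after the washes, to show that the donor can make IL-12p70.

UV killing makes the better test of your viability idea because it preserves surface structures better than heat. Heating at 70 °C for 30 to 60 minutes is easier, but either way, plate to confirm killing.

At 24 hours, plate a little supernatant and freeze the rest for cytokines. Check cell viability in one duplicate, then wash, lyse and plate the other for surviving intracellular bacteria, which costs no extra wells. A negative plate won't exclude survival during the first few hours, which may be all the response needs.

Gentamicin taken up by pinocytosis overnight may also kill bacteria inside the cells, especially the more sensitive E. coli. If live and killed bacteria give the same response, or only the Enterococcus survives, check this in a six hour daytime run. Compare intracellular counts with and without antibiotic after the kill step and washes, plating supernatants for regrowth.

If the overnight medium still turns yellow, lower the MOI to 1 and choose an antibiotic from the isolate's susceptibility profile. If washing loses too many cells, add the antibiotics directly after the first hour and accept some extra stimulation from dead extracellular bacteria.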